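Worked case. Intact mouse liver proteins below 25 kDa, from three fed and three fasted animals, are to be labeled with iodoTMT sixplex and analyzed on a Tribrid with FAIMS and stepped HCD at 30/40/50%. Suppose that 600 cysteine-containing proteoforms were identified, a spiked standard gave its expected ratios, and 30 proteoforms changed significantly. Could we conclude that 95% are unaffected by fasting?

The inference assumes that everything recognized was also measured. When two signals come from one treatment but need different energies, that assumption can fail, and accuracy among the successes says nothing about their number. Here sequence fragments supply the 600, whereas only proteoforms yielding reporters can join the 30. The responsive share is therefore probably understated.

Intact proteoforms give up reporters reluctantly at energies that sequence them well. In bacterial samples, about a quarter of cysteine-containing identifications have all six. If liver is similar, the result is nearer 30 of 150, with the rest undetermined. Count the complete sets first. If they are scarce, rerun with 25% CID for identification plus 80% HCD for reporters. That may double the yield, but expect only around 60% completeness, and use just those proteoforms as the denominator.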